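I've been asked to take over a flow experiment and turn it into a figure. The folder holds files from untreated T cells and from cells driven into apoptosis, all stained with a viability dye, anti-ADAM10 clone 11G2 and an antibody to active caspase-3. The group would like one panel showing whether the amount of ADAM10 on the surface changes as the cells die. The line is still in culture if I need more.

What would a dim caspase-positive population actually tell me? Those cells will generally have phosphatidylserine facing outward, and that is thought to tuck the 11G2 site against the membrane. I should expect very little staining even if the enzyme is present and busier than before. Real loss would look identical, so no reanalysis of these files will give me an amount. For now, my axis says "11G2 epitope accessibility," and my legend says abundance is undetermined.

To make the requested panel, I need a fresh run with an antibody that binds elsewhere on the ectodomain. That one might be obscured too. I'll check that it leaves knockout cells unstained and agrees with denaturing blots of biotinylated surface protein from sorted, intact live and apoptotic cells.

Then I'll run both antibodies in parallel and take apoptotic over live, subtracting each population's background first. If both drop alike, I have support for surface loss. If 11G2 drops much further, masking is likely. The lipid explanation is still an inference, so I won't presume either outcome.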